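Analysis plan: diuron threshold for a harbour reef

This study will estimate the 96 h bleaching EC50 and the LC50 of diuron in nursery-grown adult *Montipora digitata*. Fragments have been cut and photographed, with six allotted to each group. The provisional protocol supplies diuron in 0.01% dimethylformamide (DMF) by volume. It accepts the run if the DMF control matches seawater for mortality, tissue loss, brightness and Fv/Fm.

That acceptance rule could pass stressed corals. DMF below 0.01% (100 µL/L) can provoke ejection of digestive filaments without moving any listed endpoint.

Treatments will instead be dilutions of diuron-saturated seawater, prepared by stirring excess powder in glass for at least 48 h at test temperature, settling for at least an hour and withdrawing the central 80%.

Any unavoidable DMF will be capped near 6 µL/L. Since no dose is known to be safe, we will then score filament ejection microscopically in both controls, reducing DMF and flagging the estimates if it raises the frequency.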